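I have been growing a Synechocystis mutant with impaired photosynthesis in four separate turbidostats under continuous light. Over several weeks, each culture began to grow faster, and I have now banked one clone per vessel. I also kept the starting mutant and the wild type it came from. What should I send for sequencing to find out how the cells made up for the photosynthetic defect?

Run independent wild-type turbidostats with the same light, medium, density and duration, and sequence clones from them alongside yours and both starting strains. The reactor favors faster growth in any background, so even a gene altered in all four of your clones could simply suit life in the vessel.

After removing variants inherited from each starting strain, flag genes hit in both backgrounds as likely reactor adaptations. Search the mutant-only changes for different genes in a common pathway that could offset the defect. Test those candidates by recreating them in your starting mutant.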